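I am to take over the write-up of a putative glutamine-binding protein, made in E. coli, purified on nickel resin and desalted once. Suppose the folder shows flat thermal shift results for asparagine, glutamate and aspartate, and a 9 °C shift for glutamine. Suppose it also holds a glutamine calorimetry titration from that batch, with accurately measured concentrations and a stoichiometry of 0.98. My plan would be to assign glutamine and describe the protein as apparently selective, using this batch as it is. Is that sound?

When would I distrust flat wells? I would distrust them if the whole screen were flat. A tight binder of a common metabolite can look unresponsive after ordinary purification and shift only after exhaustive dialysis. The evidence for that is thin, and the cause might be ligand from the host or an interfering contaminant. In that case I would dialyse four times with strong agitation and rescreen.

But this batch responds strongly to glutamine, and calorimetry confirms the binding. That is enough to identify a ligand. The stoichiometry is close to one with reliable concentrations, so essentially all the sites are available and further dialysis would add little.

The three flat results therefore come from a preparation that is plainly able to shift, and they suggest selectivity. If I want to claim more than "apparently selective", I can titrate those three as well. I will take the affinity from calorimetry, since the size of a shift is a poor guide to it.

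The plan is sound. I will keep this batch and write up glutamine as the ligand.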